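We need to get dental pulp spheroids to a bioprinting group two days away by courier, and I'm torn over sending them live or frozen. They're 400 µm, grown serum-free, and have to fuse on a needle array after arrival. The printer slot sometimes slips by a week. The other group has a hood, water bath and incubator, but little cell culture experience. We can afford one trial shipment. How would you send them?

I'd send them live, dispatching only once the slot is confirmed. Spheroids of 400 µm can fuse poorly or break on the needles after freezing, and thawing is the step an inexperienced group is likeliest to get wrong. Make batches a week apart so that a slip just means sending the next one.

Ship them two or three days after formation, with 30 to 50% spare. Keep them separate or they will fuse in transit, ideally one per well in the low-attachment plate the printer accepts. Fill the wells nearly full with your usual gassed medium plus 15 to 25 mM HEPES, close with a sterile sealing mat, and bag with absorbent. Use an insulated box with phase-change packs for about 20 to 25 °C and a temperature logger, and send on a Monday.

On arrival, they need only spin the plate briefly at about 100 g, unseal it in the hood, change half the medium, fit a lid and incubate overnight. Include medium aliquots and a one-page illustrated protocol, and join by video.

Before spending the shipment, leave a packed box on your bench for three days, inverting it occasionally, then test fusion against incubator controls. Pairs should be well joined within 24 to 48 hours. In the real trial, have them print some the day after arrival and hold the rest for a week, with half changes every two or three days, before printing again. Check diameter too, since older spheroids can compact below what the needle spacing requires.

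If slips often come after dispatch and the held spheroids fail, frozen becomes the better choice. Test it at home first, using a serum-free 10% DMSO medium, cooling at 1 °C per minute and allowing two or three days of recovery. If they join poorly, look for dead surface cells by confocal live/dead imaging. Thawing straight into serum-free medium can cause this in cartilage spheroids, possibly through an abrupt drop in protein. It is unproven for pulp, so compare your usual thaw with washing out the DMSO in protein-rich medium (albumin, to stay serum-free), then lowering the protein in steps. If the thawed spheroids fuse well, send them in a dry shipper, provided the group can arrange nitrogen storage or keep the shipper charged. Send practice vials too.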